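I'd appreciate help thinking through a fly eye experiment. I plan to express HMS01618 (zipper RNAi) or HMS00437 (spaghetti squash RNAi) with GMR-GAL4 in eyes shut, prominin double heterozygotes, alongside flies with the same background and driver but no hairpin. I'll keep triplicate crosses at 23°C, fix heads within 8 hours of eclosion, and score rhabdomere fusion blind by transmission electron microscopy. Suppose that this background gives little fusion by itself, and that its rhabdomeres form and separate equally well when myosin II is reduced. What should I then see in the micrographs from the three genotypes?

Eyes shut is secreted between developing rhabdomeres and works with Prominin to keep them apart. Halving both gene doses leaves little margin, so a further defect in separation shows up as fusion. Your hairpins deplete the myosin II heavy chain or regulatory light chain behind the morphogenetic furrow, and on your assumption neither loss disturbs that process.

Could a hairpin cause fusion by silencing something else? Each makes one short guide, which would have to substantially repress a gene that happens to be needed for separation. That is unlikely for one line, and much less likely for two unrelated sequences.

All three genotypes should therefore look essentially alike. Cross sections should show seven distinct rhabdomeres per ommatidium, with R1 to R6 in a trapezoid around the smaller R7 (or R8 in deeper sections), separated by an open interrhabdomeral space. An occasional pair may touch or fuse, but your blind scores should show about the same low frequency in both knockdowns as in the flies with no hairpin.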